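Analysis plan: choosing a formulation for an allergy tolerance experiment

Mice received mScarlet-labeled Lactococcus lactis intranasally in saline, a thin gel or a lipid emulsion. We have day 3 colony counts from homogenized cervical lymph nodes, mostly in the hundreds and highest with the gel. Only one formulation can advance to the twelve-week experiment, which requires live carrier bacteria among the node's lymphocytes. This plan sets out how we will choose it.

Each colony count arises from everything the dissector put in the tube: lymphoid tissue, capsule and attached lymphatics. Bacteria lodged in the last two can produce hundreds to a thousand colonies with almost no entry, and trimming or rinsing is unlikely to clear them all. The gel could therefore lead merely by stranding more bacteria at the surface. We will rank formulations only after counting bacteria by location.

**Allocation.** Each formulation will have separate day 3 animals for culture and microscopy. Imaged nodes will retain their capsule and neighboring tissue.

**Preparation.** Nodes will spend 24 hours in 4% paraformaldehyde and 24 hours in 30% sucrose, both at 4°C. We will freeze them in embedding medium and cut 10 µm longitudinal sections at several depths.

**Sampling.** Existing counts supply N, the bacteria per node. Imaging a fraction f should give N × f sightings, with probability exp(−N × f) of none, or higher if bacteria cluster. Sparsely populated nodes will be sectioned completely.

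**Staining and controls.** B220, CD3 and DAPI will occupy channels separate from mScarlet. Mice given unlabeled bacteria will define background, and colonies grown without selection will show whether the reporter is retained.

**Primary measurement.** We will tile complete sections, margins included, at about 40×. Every intact bacterium will be scored as surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Each mouse will contribute four counts and the fraction in the two lymphoid zones.

**Decision.** Among culture-positive formulations, we will favor the one with the most bacteria in lymphoid zones, adjusted for the fraction imaged. If all show only peripheral bacteria, none has demonstrated the required delivery.

**Limits.** Conclusions cover day 3 alone, and fluorescence cannot establish that a given cell is alive. Evidence on the size of the peripheral contribution is thin, so our own counts must establish it for Lactococcus.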